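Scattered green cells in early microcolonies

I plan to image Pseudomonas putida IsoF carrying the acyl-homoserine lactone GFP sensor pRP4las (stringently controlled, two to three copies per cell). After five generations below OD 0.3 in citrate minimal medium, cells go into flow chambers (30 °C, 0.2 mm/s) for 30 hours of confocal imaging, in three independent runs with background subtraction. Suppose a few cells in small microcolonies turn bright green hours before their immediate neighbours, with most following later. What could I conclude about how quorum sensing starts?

Your reading depends on whether the bright cells differ in induction or just in reporter dosage. Two versus three plasmid copies should give roughly a 1.5-fold difference in brightness, perhaps twofold around replication. That could shift detection a little, but is unlikely to leave neighbours dark for hours beside a bright cell. Plasmid loss would produce permanently dark lineages, whereas most of your cells light up later.

Carryover from the preculture is also worth considering, but five generations at low density dilute existing GFP about 30-fold. Cells that you watch turn from dark to bright in the chamber are making new GFP anyway.

You could reasonably conclude that quorum sensing starts heterogeneously under these conditions, with a few cells inducing early and the rest following, rather than each microcolony switching together at a common density. Since signal should diffuse between adjacent cells in well under a second, hours of delay point to differences between the cells themselves, consistent with stochastic onset. The sensor reports a response to acyl-homoserine lactone, so these images alone would not establish whether the early cells make more signal, retain more or respond more readily, or whether they trigger their neighbours.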